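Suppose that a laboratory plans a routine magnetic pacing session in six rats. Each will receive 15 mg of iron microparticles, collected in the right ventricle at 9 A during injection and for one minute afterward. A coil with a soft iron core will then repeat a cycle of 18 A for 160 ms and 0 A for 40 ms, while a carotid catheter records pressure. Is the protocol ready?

The cycle leaves its moving element unloaded only briefly. Any striker needs both release and time to fall back, or successive blows merge into something close to a sustained push.

The strikers here are the particles, and 40 ms is probably too short for them to loosen from the ventricular wall. With this timing they stay in the heart but produce very few beats, so six animals could be spent on concluding that the method does not work.

The protocol needs one change: the field must be completely off for most of each cycle, at the cost of some washout. Keep the collection step, then apply 18 A for 40 ms and zero for 160 ms, checking the actual coil current. Provided that the sinus rate is below 5 Hz and 9 A gives about 0.2 T and 42 T/m at the ventricle, expect roughly 4–20 seconds of synchronized pressure beats, and do not shorten the gaps when capture fades.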